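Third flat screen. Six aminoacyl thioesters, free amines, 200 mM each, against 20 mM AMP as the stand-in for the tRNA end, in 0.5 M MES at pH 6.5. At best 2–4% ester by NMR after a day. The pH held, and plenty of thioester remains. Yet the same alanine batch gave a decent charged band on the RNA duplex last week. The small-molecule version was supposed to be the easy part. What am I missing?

My best bet is that AMP is a poor model for your RNA end, and I'd switch to plain adenosine, or uridine for better solubility. The alanine batch works, the pH held and reagent remains, so another screen on AMP is unlikely to help. I'd consider three things, in this order:

1. AMP charges too slowly to outrun ester hydrolysis. A 5′-phosphate monoester can strongly suppress charging by thioesters, probably because its extra negative charge raises the diol's pKa. The real terminal residue carries a singly charged diester and reacts more like the nucleoside, whose free 5′-OH barely competes. Your 2–4% may therefore be a steady state that adding AMP or waiting longer won't raise. The phosphate effect may not hold in every setup, so check it as below.
2. The two assays aren't measuring the same thing. A gel band can include acylation at other exposed hydroxyls, and any freezing before cleanup concentrates the reagents and can drive extra charging. Match the handling, and run a duplex whose labelled strand has a blocked 3′ end. The band should disappear if charging is terminal.
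3. NMR is undercounting. The product is split between 2′ and 3′ esters, whose diagnostic signals can lie close enough to water to be reduced by suppression. Sum both isomers, and check an acid-quenched aliquot by HPLC.

The quickest test is one side-by-side run with alanine thioester on 20 mM AMP, 20 mM nucleoside (2 mM if it won't dissolve), and the duplex, all at the same temperature and reagent concentration. Sample at 1, 3, 8 and 24 hours, quench to about pH 4 on ice, and analyse promptly. Include an AMP tube with 400 mM thioester at the same pH.

If the nucleoside does much better, roughly 20% ester after a day, the phosphate is the likely problem and you can rerun all six on the nucleoside. An early AMP plateau that roughly doubles with twice the reagent supports competition with hydrolysis. If only the duplex works and the blocked control is blank, screen all six on a short duplex by acid gel or HPLC. That is closer to tRNA anyway, so confirm any nucleoside hits there too.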